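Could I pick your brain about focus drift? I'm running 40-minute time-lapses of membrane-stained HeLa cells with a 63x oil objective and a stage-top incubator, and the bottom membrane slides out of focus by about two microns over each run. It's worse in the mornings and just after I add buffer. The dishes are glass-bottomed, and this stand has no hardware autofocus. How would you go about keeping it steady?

This sounds like thermal drift. The oil couples your dish to a cooler objective, which draws heat from the glass and slowly expands. That fits with worse mornings, when everything starts cold, and with buffer additions upsetting the temperature again.

I'd switch on the stand and incubator at least two hours ahead, or overnight, with a dummy dish oiled to the objective. Use an objective heater if you can borrow one, adjusted to give 37 °C in the liquid over the lens. Otherwise, insulate the barrel and shield the stage from air vents. Keep the oil warm, and let each real dish settle for 15 to 20 minutes before final focusing.

Hold the buffer at chamber temperature right beside the scope, because it cools quickly on the way from a water bath. Add a small volume, such as 100 to 200 µl into 2 ml, ideally through tubing taped in place so the lid stays shut. Clamp the dish and check that it sits flat, since thin glass flexes and a loose dish shifts easily.

To find what's left, image beads dried onto a dish, with buffer on top, for 40 minutes and make a mock addition halfway. Drift that gradually levels off means more warm-up is needed, while oscillation points to the heater or air conditioning. An instant jump on addition suggests the dish moved, and a shift that recovers over minutes suggests a temperature mismatch. Steady creep with everything warm and settled suggests a slipping focus drive, which may need its tension adjusting.

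If you have motorized focus, take a stack covering about 3 µm either side in 0.5 µm steps and select the membrane plane afterward, lowering the exposure to limit bleaching. Software autofocus every minute or two is gentler if you run it on transmitted light or the coverslip reflection. With manual focus only, a few beads on the glass give you a reliable reference for refocusing between frames.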